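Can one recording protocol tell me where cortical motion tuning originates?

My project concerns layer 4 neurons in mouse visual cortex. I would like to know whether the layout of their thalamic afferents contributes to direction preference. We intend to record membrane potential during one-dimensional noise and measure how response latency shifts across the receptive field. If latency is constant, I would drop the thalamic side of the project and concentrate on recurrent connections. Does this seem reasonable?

Afferents can generate a direction preference through differences in their spatial receptive fields, even when their kinetics are identical. This works in both retinal and cortical models. In the retinal ganglion cell models, size and surround mechanisms also leave no telltale pattern in the postsynaptic noise map, and neither do inhibitory ones. Whether your cortical maps share that blindness needs checking, so constant latency is poor grounds for dropping the thalamus.

Measure the afferents separately, for example by imaging individual thalamic boutons contacting the tuned neuron. Pilot this with noise and flashes on inputs representing opposite ends of its preferred axis, comparing their differences with the scatter between repeats.

Once resolution is adequate, extract each afferent's center width, surround and time course, using several bar orientations to distinguish large fields from elongated ones. Relate these to receptive field position, allowing for neuron and mouse. Then try summing the fitted afferents to predict motion responses withheld from fitting. If that succeeds, equalize each property in turn to estimate its contribution.

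Keep the thalamic work and add the bouton pilot.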